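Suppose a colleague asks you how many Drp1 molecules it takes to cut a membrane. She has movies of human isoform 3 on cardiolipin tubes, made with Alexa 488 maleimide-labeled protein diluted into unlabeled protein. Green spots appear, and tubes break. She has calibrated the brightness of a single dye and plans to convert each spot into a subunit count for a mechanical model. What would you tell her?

Look at her arithmetic. She will divide the dyes in a spot by the average dyes per monomer in the mixture, which assumes that labeled and unlabeled molecules join working scaffolds equally. Yet routine Alexa 488 labeling, with tenfold excess dye for an hour at room temperature, essentially eliminates lipid-stimulated GTPase activity and can destroy binding. Unlabeled molecules still cut, so her counts could be far too low. Not every lab sees the same probe behavior, so have her test hers.

First, she should prepare alternatives and check their solubility and aggregation. BODIPY-FL iodoacetamide can retain stimulation, but it may aggregate the protein, and severing with it is unproven. Monomeric EGFP at either end can cost over half the activity, and the better end is disputed.

Second, and this matters most, she assays each probe with no unlabeled protein present, running wild type in parallel. The reaction holds 1 µM protein, 1 mM GTP, 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ at 37 °C. She follows phosphate with malachite green, with and without 100 µM lipid as 100 nm liposomes of 25:75 cardiolipin:DOPC. She divides the first rate by the second, rejects anything near one, and also compares absolute rates.

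Third, she gives the probe alone ten minutes on tubes, washes, and confirms that it stays.

Fourth, she films with a probe that passed both tests. One option is C-terminal fusion and unlabeled Drp1 at 0.5 µM each, in that buffer with 1 mM GTP at 25 °C, on 25 mol% cardiolipin. That ratio works but may not be optimal.

Fifth, she compares the fraction cut against unlabeled Drp1 at matched radii, using the lipid channel, and lowers the probe's share if needed. Remember that tubes can be at fault too. Without adaptors, fission requires about 20 mol% cardiolipin, declines above a 200 nm radius and stops above 250 nm.

Only then should she recalibrate brightness and estimate subunit numbers.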